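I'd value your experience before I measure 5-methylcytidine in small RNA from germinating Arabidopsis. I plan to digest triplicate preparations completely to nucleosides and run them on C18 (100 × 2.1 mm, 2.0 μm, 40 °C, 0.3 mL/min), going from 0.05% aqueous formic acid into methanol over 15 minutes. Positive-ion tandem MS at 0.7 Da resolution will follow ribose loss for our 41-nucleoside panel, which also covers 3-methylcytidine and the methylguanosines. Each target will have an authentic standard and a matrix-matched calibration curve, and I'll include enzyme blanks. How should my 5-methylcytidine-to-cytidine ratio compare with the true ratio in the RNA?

My first thought is about what else could appear in the 5-methylcytidine channel. Ribose loss gives m/z 258 to 126, and 3-methylcytidine gives exactly the same transition, so mass resolution cannot separate them. Both occur in tRNA, which will make up much of a small RNA preparation. If they co-eluted, the ratio would read high, perhaps appreciably, because 3-methylcytidine ionizes very well. However, these isomers normally separate on C18 with an acidic, highly aqueous start, with 3-methylcytidine eluting first. You have standards for both, so any overlap would be apparent when you set the retention windows. The other obvious isomer, 2′-O-methylcytidine, loses its methyl group with the sugar and gives m/z 112, so it stays out of this channel.

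Next I think about the denominator. Cytidine elutes early, near the salts, and is probably tens to a hundred times more abundant than its methylated form. Suppression or detector saturation would make it read low and inflate the ratio. To matter, though, the effect would have to differ between samples and calibrants, or the signal would have to exceed the calibrated range. Matrix-matched curves account for the suppression and the different response factors, and a diluted injection handles an oversized cytidine peak.

Finally, I wonder whether the preparation itself adds or removes either nucleoside. Complete digestion removes any bias against structured regions, both compounds are stable under ordinary digestion conditions, and your blanks will reveal nucleosides brought in with the enzymes. I see no likely source of a large selective error there.

I would expect your measured ratio to match the true ratio within ordinary calibration error, roughly 10–20%, with no substantial bias in either direction. It will be the average for the whole extracted small RNA pool, probably dominated by tRNA, and I would run the method as planned.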